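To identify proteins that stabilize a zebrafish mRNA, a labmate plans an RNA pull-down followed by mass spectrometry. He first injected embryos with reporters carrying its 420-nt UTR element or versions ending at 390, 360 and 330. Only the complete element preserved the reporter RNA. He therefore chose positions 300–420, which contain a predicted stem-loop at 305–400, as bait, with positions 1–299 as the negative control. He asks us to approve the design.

Hold the pull-down, because the proposed negative control could contain the real element. Every shortened reporter ends inside the stem-loop. Its remnant might disable an upstream core, in which case he would collect proteins bound to dispensable RNA and subtract the ones he wants.

He should first inject reporters ending at 299, 292 and 285, which lack the entire stem-loop, along with cuts removing each successive upstream domain. He can score RNA levels as (truncation − no element)/(complete element − no element), judging activity against the variation in controls.

The shortest reproducibly protective fragment sets the boundary, whatever the longer ones did, provided that deeper cuts through the next domain remain inactive. After mapping the 5′ side, he should confirm that the doubly trimmed fragment protects through the original pathway. That fragment becomes the bait, and an inactive mutant of equal length becomes the control.

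It is unknown how common such rescue is. If none appears, the 3′ boundary stands, although his bait still needs to show activity on its own.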